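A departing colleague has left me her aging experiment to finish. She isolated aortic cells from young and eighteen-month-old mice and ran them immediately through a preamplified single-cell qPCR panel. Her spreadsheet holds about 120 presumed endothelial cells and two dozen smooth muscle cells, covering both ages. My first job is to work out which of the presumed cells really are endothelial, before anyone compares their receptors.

I can't simply require zero Myh11, because this sensitive assay may find a little in every aortic endothelial cell. The evidence for that is modest, so I'll look at her muscle cells and candidates side by side for each age.

If the candidates are consistently faint and well separated, my provisional limit will be the mean of the two median Cts. I'll keep Cdh5-positive cells with later or missing Myh11 and flag borderline ones. Then I'll cross-check identity, expecting Gpr116 and Eltd1 to be present and Lgr6 and Mrgprf to be scarce.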